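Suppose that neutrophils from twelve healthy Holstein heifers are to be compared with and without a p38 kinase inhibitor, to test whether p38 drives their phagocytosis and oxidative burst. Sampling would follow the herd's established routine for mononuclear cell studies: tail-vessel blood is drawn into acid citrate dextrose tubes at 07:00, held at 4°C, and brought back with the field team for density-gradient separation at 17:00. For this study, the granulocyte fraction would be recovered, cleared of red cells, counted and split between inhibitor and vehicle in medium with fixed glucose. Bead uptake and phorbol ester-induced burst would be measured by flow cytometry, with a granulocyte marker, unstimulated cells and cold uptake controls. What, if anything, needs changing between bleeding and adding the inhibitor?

Between bleeding and adding the inhibitor, your cells would spend ten hours at 4°C and then be separated and rewarmed. The anticoagulant is a small concern, since citrate washes out and a medium containing calcium and magnesium restores what uptake needs. Its dextrose is also washed out, and glucose is fixed in both arms. Separation and red-cell removal can disturb neutrophils, but they are brief and hard to avoid.

The long, cold hold is more troubling. A routine that suits mononuclear cells need not suit neutrophils, which age within hours. Chilling and rewarming can also prime them, moving complement receptors and oxidase components to the surface. Because p38 responds to stress and contributes to that priming, the hold could act on the very pathway you are testing.

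Splitting each heifer's cells gives both arms the same history, but does that protect the comparison? It ensures that any difference is due to the drug, but only in stored cells. If p38 has already mobilised the granules, a later inhibitor cannot reverse that, and you could miss a real role. If stressed cells instead rely on p38 more than fresh ones do, you could exaggerate it.

Your controls would not settle this. The marker identifies granulocytes whatever their condition, cold uptake controls measure surface binding, and primed cells can look quiet until stimulated. A strong phorbol ester response would offer little reassurance either, since it activates protein kinase C directly and can persist when receptor-driven responses have changed. The size of the distortion is unknown, but it could alter your conclusion in either direction.

I would therefore change the hold. Keep the blood at room temperature, send it back separately so that separation starts within about two hours of each bleed, and proceed straight to inhibitor or vehicle.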